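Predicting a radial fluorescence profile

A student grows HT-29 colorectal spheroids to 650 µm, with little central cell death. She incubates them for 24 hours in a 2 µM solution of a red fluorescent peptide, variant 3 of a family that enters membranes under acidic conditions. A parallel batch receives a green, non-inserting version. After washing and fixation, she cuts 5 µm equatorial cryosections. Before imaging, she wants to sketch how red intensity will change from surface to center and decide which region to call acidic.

The telling detail is the full day of incubation. Her probe, pH-low insertion peptide (pHLIP), appears to be retained once inserted, so even partial insertion can build a strong signal in an acidic interior. A sketch based on penetration alone would slope downward and rank rim and core backward.

She should draw a moderate rim across the outer 50 µm, a trough at about 50-100 µm, and a far brighter core. The green control should also mark the rim, pointing to adsorption there. In the trough, adsorption has waned and acidity is probably too weak for much insertion.

To test the sketch, she averages background-subtracted intensity in 20 µm depth bins. Because the dyes differ, she scales the control at the rim: S(d) = P(d) − K(d) × P(rim)/K(rim), with P the red and K the green intensity at depth d. The acidic region begins where red alone climbs out of the trough.

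This pattern rests on a single colorectal line, so her own profiles must set the boundaries. Brightness gives no numerical pH without calibration.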